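Biological functions share components, so an edit aimed at one often hits another.

In bacterial RNA switches, researchers flip base pairs in a hairpin that halts transcription, intending to eliminate only a competing shape. The pairing survives, yet the hairpin itself can stop working, for reasons still unknown. A gene meant to be silenced stays active.

In HIV research, antibodies against a bare patch on the viral coat are identified by filling the patch with a sugar. The mutation used also obstructs antibodies to an adjacent site, so they are counted as patch binders. In both fields, a supposedly selective change has a second victim.

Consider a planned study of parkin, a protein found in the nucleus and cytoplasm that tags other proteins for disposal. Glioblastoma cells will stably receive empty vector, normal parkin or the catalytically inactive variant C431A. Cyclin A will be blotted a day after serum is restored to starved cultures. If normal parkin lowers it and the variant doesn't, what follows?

Tagging is the intended target, like the competing shape or the bare patch. The bystander is parkin's ability to repress genes. If both disappear, reduced manufacture of cyclin A will be misreported as disposal. The related variant C431S does impair repression, and C431A, though untested, probably behaves similarly.

Because changing the substitution offers no assurance, the better separation is geographical. Attach a nuclear export signal to the N terminus of intact parkin, verify that the nucleus is depleted, and compare it with equally abundant normal parkin, measuring messenger RNA as well as protein. Recovery of both would support repression of cyclin A. Include cyclin B, whose protein should still fall, to check that the relocated enzyme remains active.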